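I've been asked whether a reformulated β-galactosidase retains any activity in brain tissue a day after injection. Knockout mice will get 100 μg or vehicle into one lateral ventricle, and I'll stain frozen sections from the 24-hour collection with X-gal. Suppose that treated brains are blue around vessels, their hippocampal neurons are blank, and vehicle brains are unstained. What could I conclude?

Nonspecific color would be the first objection, but clean vehicle sections would dispose of it.

I do notice a single early time paired with cells that haven't responded, and something merely late can look impossible that way. In some mutant mice, an implantation signal fails on the usual day simply because the uterus becomes ready a day later. Neurons lag too, needing about 48 hours to stain after this kind of injection, so their blankness wouldn't establish failed uptake.

But the lag can mislead me only if my conclusion rests on those negative cells. I'm asked whether any activity is present in tissue at one day, and the perivascular blue answers that, whatever the neurons do afterward. I'll keep the 24-hour collection with no added groups. Given that result, I'd report that the formulation retains detectable activity in brain tissue, located around vessels.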